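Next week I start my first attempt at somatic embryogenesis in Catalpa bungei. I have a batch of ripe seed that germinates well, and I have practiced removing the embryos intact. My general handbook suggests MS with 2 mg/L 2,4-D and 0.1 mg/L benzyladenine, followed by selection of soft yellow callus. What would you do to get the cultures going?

Start them in darkness on MS with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid instead. On the handbook medium, mature embryos of this tree tend to make brown callus that does not survive subculture. With cytokinin dominant, a little over half should form green callus.

Save the green, compact pieces. Embryogenic tissue arises from a minority of them later, after a passage on DKW and a return to MS salts, with cytokinin kept high throughout. Support across genotypes is thin, so follow a small batch through to embryos before committing all your seed.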